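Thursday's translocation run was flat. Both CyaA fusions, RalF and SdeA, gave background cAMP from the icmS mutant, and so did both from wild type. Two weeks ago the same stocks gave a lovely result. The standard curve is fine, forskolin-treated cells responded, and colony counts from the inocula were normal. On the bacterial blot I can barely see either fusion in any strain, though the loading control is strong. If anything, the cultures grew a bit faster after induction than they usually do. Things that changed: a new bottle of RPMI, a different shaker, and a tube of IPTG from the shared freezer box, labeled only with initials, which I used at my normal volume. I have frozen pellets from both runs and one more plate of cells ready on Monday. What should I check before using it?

The IPTG is by far the likeliest culprit. Both fusions nearly vanished, and the faster growth fits cells spared the burden of expressing them. The tube may be 100 mM where you expected 1 M, or degraded, or something else entirely. Make a fresh 1 M stock from powder (238 mg per mL final volume), filter it and freeze dated aliquots.

Before Monday, split one wild-type fusion culture into no IPTG, the borrowed tube and fresh IPTG, using your usual volume and timing. Blot equal OD amounts for CyaA beside the pellets from both runs. If fresh IPTG restores the band to its old strength, you have your answer. If even the good run's pellet looks faint, check the antibody before trusting the comparison.

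If the old pellet is strong but fresh IPTG fails, restreak from the freezer onto fresh selective plates in case of plasmid loss, and return to the old shaker in case temperature or aeration differs. Streak today anyway, since Legionella needs three to four days. The RPMI can't explain a faint bacterial blot.

On Monday, use the cells only if the test induction worked, and save a pellet from each inoculum. Otherwise, feed them and wait a day or two.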